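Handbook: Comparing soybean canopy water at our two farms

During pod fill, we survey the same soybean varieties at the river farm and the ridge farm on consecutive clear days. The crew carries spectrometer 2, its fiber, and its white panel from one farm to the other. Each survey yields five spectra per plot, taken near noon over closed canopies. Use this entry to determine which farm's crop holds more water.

1. **Calculate the index for every plot and compare the farms directly.** Use NWI-3 = (R970 − R880)/(R970 + R880), where R is reflectance at the stated wavelength in nanometers. Sites measured through different mirrors or gratings can show an offset that survives white referencing, and they need simultaneous readings of shared plots to reach a common scale. Here spectrometer 2 takes both surveys a day apart, so there is no second configuration and no conversion to make.

2. **Apply the routine quality screen.** Drop saturated scans and those taken as the light was changing, and confirm that dark and white readings were refreshed. A poor reference affects every spectrum that relies on it.

3. **Process both surveys alike.** Use the same smoothing and band definitions, and record them with the instrument number and viewing height. This keeps the analysis from introducing a difference of its own.

4. **Average the retained scans to one value per plot.** Repeated scans improve that plot's estimate, but they are not independent samples of the field.

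5. **Estimate ridge minus river, with a confidence interval.** Account for variety and the field's blocking, since both can contribute to variation among plots. More negative NWI-3 means more canopy water, so a positive difference indicates less water in the ridge canopy. If the interval includes zero, report that the survey did not resolve a difference.

6. **Report the result with dates, growth stage, and weather.** Rain or irrigation between visits can change the crop, and a heavier canopy can hold more water simply because it has more tissue. These details help readers understand why the two crops differed on the days you visited.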